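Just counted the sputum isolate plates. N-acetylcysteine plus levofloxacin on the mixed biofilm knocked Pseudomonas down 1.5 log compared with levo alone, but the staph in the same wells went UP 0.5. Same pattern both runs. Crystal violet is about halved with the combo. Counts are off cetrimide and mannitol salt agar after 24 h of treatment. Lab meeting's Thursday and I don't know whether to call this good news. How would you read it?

I'd call it promising for Pseudomonas, with a possible trade-off for staph. Halved crystal violet shows less attached biomass, but doesn't establish killing. I'd consider three explanations for the rise, likeliest first:

1. Staph has been released from competition. Pseudomonas suppresses it, so removing Pseudomonas can let it grow, especially if it's levofloxacin resistant. The rise should then disappear in staph monoculture.
2. NAC is breaking up clumps, giving more colonies from the same number of cells. Staph clumps can survive routine homogenisation, so splitting them could even mask extra killing. Add NAC to levo-only samples just before plating and see whether counts jump, and compare clumping in the plated suspensions under the microscope.
3. NAC is weakening levofloxacin against staph. Unneutralised NAC acidifies medium, which can reduce fluoroquinolone activity while harming Pseudomonas directly. Matching the pH would test this.

Before Thursday, measure the treatment medium's pH and, if you can, get a levofloxacin MIC on the staph. For the third run, compare untreated, NAC, levo and the combination at matched pH, in single and mixed biofilms. A rise with NAC alone in staph monoculture would suggest dispersal. Plate the supernatants too, since the missing Pseudomonas may have detached, and reread plates at 48 hours because injured cells recover slowly on selective agar.

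At the meeting, show absolute counts for both species and say: "In two runs, adding NAC cut biofilm Pseudomonas about thirtyfold while staph colony counts rose threefold, and I'm testing whether that's competitive release or clumps breaking up."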